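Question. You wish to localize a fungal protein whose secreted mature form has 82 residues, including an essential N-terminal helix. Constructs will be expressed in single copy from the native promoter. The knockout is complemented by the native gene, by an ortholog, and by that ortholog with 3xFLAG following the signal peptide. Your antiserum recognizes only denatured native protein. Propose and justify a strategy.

Model answer. Overexpression is a minor concern, given one copy and the native promoter. The difficulty is that imaging needs a sizeable addition to a small molecule, possibly beside a working surface. Such additions can block one interaction while everything else looks normal. A bulky tag on the adenosine A2A receptor's tail, for example, preserves antagonist binding but weakens signalling, probably by impeding its G protein.

Copying the ortholog's design would put about 22 mostly charged residues beside the essential helix. Convincing images could then be credited to a protein that does nothing.

Tolerance in the ortholog does not settle this. For unexplained reasons, an identical fusion can be fully active in one ortholog and correctly delivered but inactive in the other. I would treat each design as untested, piloting that fusion, a shorter tag and a C-terminal placement for quantitative rescue against wild type, knockout and untagged complement. In case all fail, I would retain the tagged ortholog as an acknowledged imaging surrogate. Finally, I would use the antiserum to locate untagged native protein in blotted fractions, with compartment markers and a test for ruptured cells.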